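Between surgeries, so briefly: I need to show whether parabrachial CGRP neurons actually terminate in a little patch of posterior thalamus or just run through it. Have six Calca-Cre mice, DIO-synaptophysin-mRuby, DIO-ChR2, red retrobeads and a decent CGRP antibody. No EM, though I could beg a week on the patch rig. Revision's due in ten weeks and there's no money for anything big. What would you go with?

I'd use synaptophysin-mRuby in three mice and ChR2 with slice recording in the other three. Boutons show termination, and monosynaptic currents make it convincing without EM.

- This week, inject 200 to 300 nl per side into lateral parabrachial (roughly AP -5.2, ML 1.4, DV -3.4 mm from bregma). Book the rig for week six or seven.
- At three to four weeks, perfuse the mRuby mice, check the injections and stain for CGRP in far red. Take confocal stacks at 63x and compare puncta density in the patch with the incoming tract, using central amygdala as a positive control. Dense puncta on branching, varicose fibers support termination. Check in the same stacks that the mRuby boutons contain CGRP, especially if they're sparse, since DIO vectors can leak into a few Cre-negative neurons.
- Record 15 to 20 cells across the ChR2 mice at -70 mV, with 1 to 5 ms blue pulses. Currents abolished by 1 µM TTX and restored by adding 100 µM to 1 mM 4-AP indicate direct input. Keep amygdala slices to check that the opsin works.

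If the rig falls through, mRuby puncta apposed to Homer1 support a claim of putative synapses. Don't rely on CGRP staining alone, because posterior thalamus has its own CGRP neurons.

Skip the retrobeads, since damaged passing fibers can take them up. Do check for TTX today, as ordering it can involve slow paperwork.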